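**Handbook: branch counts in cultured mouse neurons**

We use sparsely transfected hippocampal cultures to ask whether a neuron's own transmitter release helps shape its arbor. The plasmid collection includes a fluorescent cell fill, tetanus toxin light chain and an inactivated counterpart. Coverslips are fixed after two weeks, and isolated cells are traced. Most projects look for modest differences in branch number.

1. **Include fill-only coverslips beside both toxin conditions in every preparation.** If the inactivated protein also affects growth, using it as the sole reference can conceal a modest effect. The fly version, IMPTNT-V, can alter branching slightly and may retain activity. That evidence is thin, so test our construct directly.
2. **Match the reporter dose and total DNA, and check brightness.** Faint cells appear to have fewer branches.
3. **Score axons and dendrites separately.** Opposing changes disappear in a total.
4. **Report three differences with confidence intervals.** Active minus fill-only gives the full change. Inactivated minus fill-only gives the control's contribution. Active minus inactivated gives the remainder.
5. **Judge the control first.** It counts as neutral only when its interval against fill-only excludes important shifts. If it sits between the other groups, the remainder may understate the effect. If both constructs shift equally, the cause stays unresolved.
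6. **Confirm with Kir2.1 before claiming activity dependence.** Disrupted vesicle trafficking could hinder outgrowth by itself.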